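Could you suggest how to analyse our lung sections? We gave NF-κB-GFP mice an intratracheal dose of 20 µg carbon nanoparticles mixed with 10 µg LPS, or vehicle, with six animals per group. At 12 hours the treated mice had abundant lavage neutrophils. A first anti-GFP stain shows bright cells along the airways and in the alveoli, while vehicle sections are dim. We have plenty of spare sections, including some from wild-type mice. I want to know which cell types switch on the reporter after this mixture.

Co-stain GFP with cell identity markers, so that each bright cell can be assigned to a population. Position alone will not reliably distinguish a type II cell from a macrophage lying against the alveolar wall.

Reporter staining can mislead after a mild sterile stimulus, such as endotoxin-free carbon alone, when an inflamed lung may stain blank and responders must be identified by qPCR of purified populations. Your dose contains 10 µg of LPS, a strong activator, and the treated sections themselves show clear signal. Imaging suits your question, so go ahead.

1. Take sections from comparable levels of the same lobes in every mouse.
2. Pair anti-GFP with pro-surfactant protein C for type II cells, CC10 for club cells, CD68 for macrophages and Ly6G for neutrophils. Add a nuclear counterstain.
3. Include wild-type tissue and sections without primary antibody to assess background, especially macrophage autofluorescence. Use single stains to check bleed-through.
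4. Stain both groups together and image them with identical, unsaturated settings. Use confocal sections to separate neighbouring cells, and choose fields systematically without looking at the GFP channel.
5. Set the positivity threshold from the background controls, then score coded images.
6. For each cell type, divide the number of cells positive for both GFP and the marker by the total number positive for the marker. Record intensity too, since some cells may express GFP at baseline.
7. Calculate one value per cell type per mouse, and compare the six treated animals with the six vehicle animals, allowing for multiple comparisons.

Report the populations whose signal rises over vehicle as having activated the reporter by 12 hours. That conclusion applies to the mixture, since these two groups cannot separate the contributions of carbon and LPS.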